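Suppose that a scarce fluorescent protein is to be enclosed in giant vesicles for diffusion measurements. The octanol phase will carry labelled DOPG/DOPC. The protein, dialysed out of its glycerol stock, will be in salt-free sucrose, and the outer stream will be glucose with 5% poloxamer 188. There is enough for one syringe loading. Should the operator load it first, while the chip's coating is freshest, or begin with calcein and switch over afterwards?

An irreplaceable cargo is about to pass through a process in which one customary component is absent and another remains at full strength. Surfactant steadies an emulsion, but it can become destructive when the oil layer draws back to leave a film two molecules thick. Gradients in interfacial tension are a possible explanation.

After dialysis, neither stream contains glycerol. Under these conditions, 5% poloxamer can break the vesicles as the octanol dewets, spilling the protein into the carrier even though the droplets look perfect at the junction. Other laboratories obtain intact vesicles at the same concentration, and because the reason is unknown, the operator cannot predict the outcome from the recipe.

Beginning with calcein is therefore the better choice, provided that the product is examined. Collect a little and count dye-filled membranes by fluorescence. If few remain amid free oil and escaped dye, try 0.1% w/v poloxamer outside and 0.02% inside. If separation then stalls, use 25 mg/mL lipid at 2:1 DOPG:DOPC, with slightly squeezed droplets moving at about 1 mm/s. These values derive from one apparatus, so load the protein only when the calcein run yields filled vesicles without caps.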